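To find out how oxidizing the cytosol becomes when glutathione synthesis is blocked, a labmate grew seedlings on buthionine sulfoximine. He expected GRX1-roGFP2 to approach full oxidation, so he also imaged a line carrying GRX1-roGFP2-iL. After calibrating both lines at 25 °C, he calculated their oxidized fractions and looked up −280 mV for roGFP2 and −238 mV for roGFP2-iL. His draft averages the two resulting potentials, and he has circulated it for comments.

Using overlapping sensors was a good choice, but both constants describe proteins that his plants do not contain. Joining GRX1 to the N-terminus of a roGFP can move its midpoint about 5–10 mV more negative. The rule that catalysts preserve equilibria offers no protection, since the sensor itself has been modified. Both of his errors point toward oxidation, so averaging will not remove them, and agreement between the lines could hide them.

He should assign about −290 mV to GRX1-roGFP2 and about −243 mV to GRX1-roGFP2-iL. For each line, he should then evaluate E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7), where OxD is the oxidized fraction and E°′ is that line's midpoint. If one sensor falls outside roughly 10–90% oxidation, he should rely on the one within range.

The roGFP2 correction matters more, though its evidence is slim, and the smaller iL correction is comparable to its uncertainty. To settle both, he can titrate each fusion beside its free counterpart at pH 7.0, using DTT buffers for roGFP2 and dihydrolipoate/lipoate for iL.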